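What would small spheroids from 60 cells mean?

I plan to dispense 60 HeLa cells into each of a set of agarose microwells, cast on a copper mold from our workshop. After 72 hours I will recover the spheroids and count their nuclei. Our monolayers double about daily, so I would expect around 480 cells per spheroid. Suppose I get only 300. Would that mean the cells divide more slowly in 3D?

Not by itself, because your calculation assumes that all 60 cells join the spheroid. In agarose wells cast on copper, roughly a tenth to a half of the seeded cells can lodge on the sidewalls, and most of those are still off the bottom three days later. Agarose is non-adhesive, but pulling out the mold probably damages it enough to catch cells.

A spheroid that began with 38 cells and doubled daily would reach about 300 in 72 hours. Your supposed result could therefore arise with no slowing at all. To tell the difference, measure the starting number:

1. Count the cells in several test dispenses to learn what you really deliver.
2. Seed about five spare wells in the same way as the experimental ones.
3. After about two hours, focus through each well from rim to bottom and count every cell outside the aggregate. An image focused on the spheroid will miss them.
4. Repeat the count the next day to see whether they stay there.
5. Subtract the outside cells from the delivered count. Report the seeded and starting numbers separately, with the time of counting.

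Then calculate doublings as log2(final count / starting count). Until you have looked, 60 is only an upper bound on the start. Don't correct it using the range I quoted, since you need the loss in your own wells.

If losses are large and persistent, the first thing to try is U-shaped agarose wells formed with a jet of air, in which HeLa cells all reach the bottom within about five minutes. Run them beside your molded wells and inspect both. Polishing or coating the copper won't guarantee clear walls.

If you find essentially no cells outside the aggregates, keep your wells and use the delivered count. Otherwise, recalculate growth from the subtracted number before comparing it with your monolayers.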